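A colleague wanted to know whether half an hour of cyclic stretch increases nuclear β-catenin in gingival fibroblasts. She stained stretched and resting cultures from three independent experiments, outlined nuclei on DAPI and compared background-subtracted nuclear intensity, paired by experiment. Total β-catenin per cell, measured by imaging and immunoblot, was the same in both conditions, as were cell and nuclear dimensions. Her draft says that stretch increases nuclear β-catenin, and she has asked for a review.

Her analysis stands. Nuclear brightness misleads when β-catenin builds up across the whole cell, as TGFβ can cause in fibroblasts without activating Wnt transcription. Such cases call for a per-cell nuclear:cytoplasmic ratio, although reports on TGFβ are mixed and need checking in one's own cells. Here total β-catenin is unchanged, so general accumulation cannot explain the brighter nuclei. She should keep her paired comparison and show the totals beside it. If she later wants to claim Wnt transcription too, she should measure AXIN2.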